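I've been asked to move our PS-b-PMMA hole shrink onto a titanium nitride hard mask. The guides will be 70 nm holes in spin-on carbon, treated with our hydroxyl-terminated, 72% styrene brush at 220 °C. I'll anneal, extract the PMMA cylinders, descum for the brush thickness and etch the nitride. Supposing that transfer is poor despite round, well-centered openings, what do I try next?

Centered openings would tell me about the walls, but the floor is another material, and sharing a brush doesn't guarantee sharing a preference. A floor attractive to the core block can draw down a separate sheet of it. The matrix blocks come along, being attached, and seal the core off from below.

That happens with TEOS oxide, which this brush can leave PMMA-wetting while making carbon PS-wetting, perhaps through sparser grafting. The result is a PS plug tens of nanometers thick. I don't know that titanium nitride does likewise, but if so, I'd be retuning an etch that never reaches it.

I'll therefore test for that plug first. I need brushed and unbrushed coupons of both materials, coated with lamellar PS-b-PMMA at 1.25 periods and annealed beside bare oxide, which should show holes. Islands on brushed carbon and holes on brushed nitride would indicate the troublesome pairing. Cross-sectional TEM after extraction will settle what remains. If there's a plug, I'll use directional oxygen plasma for its thickness divided by the in-hole rate, plus overetch, as long as the mask can spare it.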